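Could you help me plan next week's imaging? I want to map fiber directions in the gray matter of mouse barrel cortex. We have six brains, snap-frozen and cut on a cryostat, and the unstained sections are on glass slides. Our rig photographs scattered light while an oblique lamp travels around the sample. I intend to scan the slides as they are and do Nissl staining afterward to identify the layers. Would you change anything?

Go ahead as planned. Gray matter orientations can sink into noise when paraffin sections are dewaxed with xylene, which is why those are best scanned in wax. Yours are fresh-frozen, so there is no dewaxing step, and such sections work without wax.

Illuminate at about 45° and image a full rotation in 10–15° steps at fixed exposure. Divide each frame by a blurred, normalized diffuser image from the same angle. At each pixel, peaks roughly 180° apart give the orientation (φ₁ + φ₂)/2, modulo 180°. Then stain for your layers.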